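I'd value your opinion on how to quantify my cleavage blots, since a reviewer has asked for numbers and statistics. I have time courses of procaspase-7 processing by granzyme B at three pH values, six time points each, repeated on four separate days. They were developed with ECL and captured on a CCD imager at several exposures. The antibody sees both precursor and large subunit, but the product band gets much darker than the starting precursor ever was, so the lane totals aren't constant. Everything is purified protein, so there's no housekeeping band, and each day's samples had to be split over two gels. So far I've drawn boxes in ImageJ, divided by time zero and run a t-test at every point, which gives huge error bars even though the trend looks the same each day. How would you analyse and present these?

I'd quantify the fraction of precursor remaining, fit one rate per pH per day, and do the statistics on those rates. The large subunit probably transfers or is detected better, so product over lane total would overstate cleavage.

- Use one unsaturated exposure per blot with local background subtraction, and check linearity with a twofold precursor dilution series.
- Fit each time course to an exponential decay with the starting amplitude free. Dividing by time zero passes that band's error into every point.
- If a time course spans two gels, scale them using a shared sample. Without one, fit a common rate with separate amplitudes.
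- Compare log rates by ANOVA with day as a blocking factor (n = 4), then use Tukey's test. This removes daily differences in granzyme activity and replaces the t-tests.

Show a representative blot with gel boundaries marked, the fitted curves, and the four rates per pH joined by day. Report fold differences with 95% confidence intervals. If the decays aren't exponential, compare half-times instead, and if the precursor barely falls, use initial slopes of product appearance, scaled to a shared sample.

Your existing images may well be enough. For any repeats, keep each time course on one gel, and consider SYPRO Ruby or Coomassie staining, which avoids transfer and antibody bias.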